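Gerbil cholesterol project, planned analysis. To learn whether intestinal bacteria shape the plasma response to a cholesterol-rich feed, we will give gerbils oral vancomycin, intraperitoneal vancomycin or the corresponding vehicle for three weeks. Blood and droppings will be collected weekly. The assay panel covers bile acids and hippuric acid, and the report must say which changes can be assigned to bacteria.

The injected arm will be treated as potentially gut-exposed. In rats, repeated intraperitoneal vancomycin can depress secondary bile acids despite leaving mainly in urine. Whether gerbils respond likewise is uncertain, so droppings from both routes will be tested for drug and community composition. Each arm will be compared with its own vehicle. If the profiles match and several secondary bile acids stay low, we will not subtract the injected response, since that could erase bacterial effects. Unchanged taurine-conjugated primary bile acids will not overturn this decision, and reduced hippuric acid alone will not establish bacterial involvement.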